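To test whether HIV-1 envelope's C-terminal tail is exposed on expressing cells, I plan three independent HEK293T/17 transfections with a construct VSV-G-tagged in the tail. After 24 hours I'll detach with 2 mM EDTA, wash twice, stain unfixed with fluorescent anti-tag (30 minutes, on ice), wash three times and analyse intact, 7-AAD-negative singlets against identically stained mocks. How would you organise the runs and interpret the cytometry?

Antibody can't cross an intact membrane, and ice limits uptake, so your live gate should report only external tag. Could shed envelope stick to cells and mimic that? What sheds readily is gp120, whereas your tag is on membrane-anchored gp41. Tagged debris would have to coat cells heavily and survive five washes, so I wouldn't expect it to matter.

I'd pair each transfection with its mock, fix the settings, and stain parallel aliquots for surface envelope and, after permeabilisation, for tag. Compare median fluorescence and percentage positive across the three runs. A consistent shift above mock supports exposure of the tagged segment. No shift, with both controls positive, means no detectable exposure.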